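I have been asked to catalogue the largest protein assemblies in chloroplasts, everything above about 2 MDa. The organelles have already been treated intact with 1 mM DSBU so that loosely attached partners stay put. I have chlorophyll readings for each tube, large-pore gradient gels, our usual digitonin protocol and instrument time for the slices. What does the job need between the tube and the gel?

My reflex is to be gentle, but the DSBU went in first, and that makes chloroplasts largely resistant to digitonin. I would discard much of my target with the pellet. Dodecyl maltoside is a poor fallback, since it releases little above 2 MDa. With covalent links holding the partners together, I should choose the detergent for its extracting power, which means SDS.

I will mix the suspension 1:1 with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature and two minutes at 20,000 × g, I will load supernatant equivalent to 20 µg chlorophyll. SDS supplies the charge, so I will omit Coomassie throughout and put 0.1% SDS in the cathode buffer. The voltage should climb to 100 V over 45 minutes, then to 460 V over 18 hours.

I also need untreated chloroplasts in SDS, to see whether the heavy signal depends on cross-linking. My masses will only be apparent, and I cannot claim native structure or activity.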